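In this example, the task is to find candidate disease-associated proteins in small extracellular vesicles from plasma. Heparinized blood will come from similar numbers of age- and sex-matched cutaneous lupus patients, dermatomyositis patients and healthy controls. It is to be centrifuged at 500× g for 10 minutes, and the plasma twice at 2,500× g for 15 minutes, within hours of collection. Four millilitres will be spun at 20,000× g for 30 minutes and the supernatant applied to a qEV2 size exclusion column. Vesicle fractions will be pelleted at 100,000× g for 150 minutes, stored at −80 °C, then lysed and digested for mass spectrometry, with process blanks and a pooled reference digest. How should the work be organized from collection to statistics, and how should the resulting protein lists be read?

Albumin vastly outweighs vesicle protein in plasma, but it elutes after vesicles on the column, and pelleting removes most of the remainder. Traces will be detected in all groups, but bulk carryover should not dominate.

Use identical collection timings, balance diagnoses across isolation batches, and randomize injections, interspersing blanks and the pooled digest. Confirm vesicle markers such as CD9, CD81 and syntenin. Remove proteins prominent in blanks or poorly reproducible in the pool, normalize log intensities, and compare groups with age, sex and batch as covariates, controlling the false discovery rate.

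Read the resulting lists as candidate disease-associated proteins of vesicle-enriched plasma fractions, shared or specific to one disease, ready for validation in independent patients.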